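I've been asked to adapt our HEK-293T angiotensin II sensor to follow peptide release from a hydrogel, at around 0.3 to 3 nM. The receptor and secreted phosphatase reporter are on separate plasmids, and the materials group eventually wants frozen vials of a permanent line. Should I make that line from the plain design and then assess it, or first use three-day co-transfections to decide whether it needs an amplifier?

The quick route has me judging a design in cells that carry it quite differently from the final ones. Some would get a few copies and others a great many. When the dose of a component varies that much, the summed response may say more about delivery than about design.

Here the component is the receptor. Transient co-transfection can put this sensor's EC50 more than a hundredfold above its stable value, probably because uneven copy numbers distort receptor levels and background. I could see almost nothing at 1 nM and spend weeks on an unnecessary amplifier. Adjusting the DNA dose would move the average and leave the spread, so I can't count on that.

I'll integrate first, then, and let the selected pool's EC50 decide. With both parts in Sleeping Beauty transposons, 600,000 cells get 500 ng receptor plasmid, 2,000 ng reporter, 250 ng transposase plasmid and 12 µg polyethyleneimine for 16 hours. After about ten days of selection, I'll run vehicle and 1 pM to 10 µM peptide on the pool, without waiting for clones. I want graded responses across 0.3 to 3 nM, above the vehicle mean plus three standard deviations. I'll build an amplifier only if stable cells miss that mark.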